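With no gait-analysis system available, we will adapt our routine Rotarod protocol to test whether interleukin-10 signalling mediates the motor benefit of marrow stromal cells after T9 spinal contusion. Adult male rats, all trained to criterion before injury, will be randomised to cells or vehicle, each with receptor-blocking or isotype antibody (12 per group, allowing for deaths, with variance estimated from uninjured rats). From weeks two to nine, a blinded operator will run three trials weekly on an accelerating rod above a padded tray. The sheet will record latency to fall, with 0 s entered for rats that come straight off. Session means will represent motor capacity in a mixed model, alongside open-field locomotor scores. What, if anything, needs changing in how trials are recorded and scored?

Training, randomisation and blinding cover the obvious problems, so let's think about what a latency means after injury. A rat could cling and ride around, inflating its time, though that is harder for adult rats than for mice, and ending the trial at the first passive rotation would deal with it.

The zeros bother me more. Early after a T9 contusion, some rats probably won't support their weight, and zero fairly describes their performance. But each rat faces 24 trials over a padded tray, where coming off ends the effort at little cost. A capable rat could learn to step or jump off, and it would get the same zero. Training to criterion shows it was willing before injury, which doesn't guarantee willingness at week seven.

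Would that just add noise? Not necessarily. Getting off deliberately may become easier with recovery, and interleukin-10 blockade could alter pain or sickness behaviour, and hence willingness. Refusal could therefore hide a benefit of the cells or mimic its reversal by antibody. One refusal turns three 90-second trials into a mean of 60, and variance from uninjured rats won't reliably allow for that. Open-field scores could flag a mismatch, but neither they nor the mixed model can recover why a particular trial ended. Dropping every zero would fail too, since it removes the most impaired animals.

So I'd change the sheet before starting. Have the blinded operator record latency plus how each trial ended, using predefined categories of unable to stand, true fall, passive rotation and deliberate dismount, with video to settle doubtful calls. Keep zeros for inability, and treat dismounts as incomplete measurements, left out of capacity means. Because those omissions may not be random, report their frequency by group and check whether the cell-by-antibody interaction survives counting them at their recorded times.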